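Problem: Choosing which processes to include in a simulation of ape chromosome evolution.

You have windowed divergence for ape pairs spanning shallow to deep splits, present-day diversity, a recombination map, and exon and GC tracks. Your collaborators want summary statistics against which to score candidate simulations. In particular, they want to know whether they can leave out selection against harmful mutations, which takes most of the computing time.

The usual target is one divergence–recombination correlation per chromosome. Its flaw is that the sign may be wrong for the interior. Ape chromosome ends recombine heavily and diverge around 5% faster, enough to conceal a negative relationship farther in. You could then favor a model that speeds up substitution with recombination everywhere and discard the process the interior needs.

Build the targets this way.

1. Confirm that recombination and gene positions are broadly conserved. Plot divergence by position at increasing split depths. Trim only if the growing excess sits at the ends.
2. For every pair, obtain the covariance with recombination from all windows and again from the middle half. This is the decisive step, since the sign may flip. Move the cutoff around the start of the upturn to test stability.
3. Regress each set on split time. The slope estimates 2·Cov(substitution rate, recombination). Avoid correlations, whose denominators grow over time.
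4. Compare the change with diversity–recombination covariances in living species. If it is far larger, bigger ancestral populations are an unlikely explanation.
5. Repeat using exon density, for which constraint predicts an increasingly negative covariance. Check whether exons or GC content account for the recombination trend.
6. Bootstrap using the same genomic blocks for all pairs, because pairs crossing one ancestral node carry almost the same information.
7. Deliver interior and whole-chromosome targets separately, and process simulated chromosomes identically.

If the interior covariance is negative and declines with time, keep purifying selection among the candidates, however positive the overall trend looks. Keep alternatives too, because trimming leaves some gene conversion and cannot exclude mutation rate variation.

Support for the reversal is narrow, and laboratories disagree. Verify it on each chromosome before requiring a simulation to reproduce it.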